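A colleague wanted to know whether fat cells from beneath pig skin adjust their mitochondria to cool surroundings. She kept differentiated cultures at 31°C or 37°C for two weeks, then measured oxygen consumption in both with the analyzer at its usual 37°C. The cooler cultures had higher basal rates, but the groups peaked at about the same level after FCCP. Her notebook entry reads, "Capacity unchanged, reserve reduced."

On review, neither conclusion follows yet. In cool-adapted mouse adipocytes, a 37°C assay can conceal a higher FCCP maximum that is evident at 31°C, while the basal increase shows at both. That evidence comes from one laboratory, so pig cells need their own test. She should run both cultures together at 31°C and at 37°C, subtract rotenone/antimycin-resistant respiration, normalize to DNA, and compare maxima within each temperature. An advantage that shrinks with warming indicates masking. Meanwhile, she can report the basal increase and similar maxima at 37°C, leaving capacity and reserve undecided.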